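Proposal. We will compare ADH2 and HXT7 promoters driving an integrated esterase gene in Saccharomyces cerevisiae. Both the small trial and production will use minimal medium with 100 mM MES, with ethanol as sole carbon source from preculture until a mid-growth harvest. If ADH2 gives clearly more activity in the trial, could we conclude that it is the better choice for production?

Review. Acidification is the obvious objection, but the buffer addresses it.

I also considered whether the trial cells would have lived differently from production cells, since previous nutrition can alter later output. For that to mislead, the histories must differ. They do in minimal glucose batches, where ADH2 is about thirtyfold weaker after glucose exhaustion than in ethanol-grown cells, and SSA1 is the better starting point for a two-day harvest.

Your cells have no glucose to exhaust. They grow on ethanol throughout at both scales, so the trial represents the process. The conclusion would be sound. Run the comparison as written and, if ADH2 wins, take it into production.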